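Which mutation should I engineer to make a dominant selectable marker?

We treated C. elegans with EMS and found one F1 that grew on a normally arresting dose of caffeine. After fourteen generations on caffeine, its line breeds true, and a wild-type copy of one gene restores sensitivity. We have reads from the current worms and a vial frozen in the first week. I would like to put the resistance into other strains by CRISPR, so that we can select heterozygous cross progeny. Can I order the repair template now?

Best answer: Sequence the first-week vial alongside the parent, keeping heterozygous calls, before you order. Your F1 may have grown because it was heterozygous for two recessive loss-of-function mutations in one pathway. Continued selection can fix the one that suffices when homozygous, while a partner in an essential gene disappears. The line would still breed true and be rescued by one gene, but your marker would fail in cross progeny. Build on a single allele only if its recreated heterozygote grows at the original dose. Otherwise, test it with candidates from the early vial.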